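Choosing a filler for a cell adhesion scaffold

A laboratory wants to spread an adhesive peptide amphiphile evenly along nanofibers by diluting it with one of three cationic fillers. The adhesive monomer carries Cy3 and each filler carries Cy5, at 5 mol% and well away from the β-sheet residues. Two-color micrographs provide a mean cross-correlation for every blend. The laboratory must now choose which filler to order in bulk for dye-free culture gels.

The highest correlation may not identify the best filler. Reversing the dyes can alter both the mean and the distribution, even with sparse, remote labels. The bias has no established size or direction, so consistent labeling cannot be trusted to cancel it.

Image every blend in both assignments, keeping the per-fiber distributions separate. If reversal reorders the fillers, or shifts scores about as much as the fillers differ, set the image ranking aside.

Base the purchase on two tests of unlabeled material, titrated with base until circular dichroism (CD) near 220 nm plateaus. First, vary the adhesive mole fraction x at constant total concentration and calculate θblend − [xθadhesive + (1 − x)θfiller]. Deviations exceeding replicate error suggest mixing. Additivity suggests segregation, provided the pure signals differ.

Second, dilute pure and equimolar fibers 100-fold into D2O, confirm that they survive, and follow each monomer's deuteration by mass spectrometry, which requires distinct masses. Well-mixed partners approach similar kinetics, whereas segregated partners stay distinct. Choose the filler that both tests favor, treating the order as qualitative.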